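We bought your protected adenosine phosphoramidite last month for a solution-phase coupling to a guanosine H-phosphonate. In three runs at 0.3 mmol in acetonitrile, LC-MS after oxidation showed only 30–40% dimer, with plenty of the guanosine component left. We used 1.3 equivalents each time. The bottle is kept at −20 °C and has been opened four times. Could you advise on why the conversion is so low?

The likeliest cause is water in the reaction, usually carried in with the guanosine H-phosphonate. At your scale, just 7 mg can consume all the amidite. Evaporate the guanosine component three times from anhydrous acetonitrile (below 30 ppm water), dry the activator, and stand the amidite solution over activated 3 Å sieves under argon for a few hours.

The amidite may also have hydrolysed in the bottle, particularly if opened cold, so always let it reach room temperature first. The quickest check is a phosphorus NMR in dry deuterated acetonitrile. Good material shows two peaks near 149 ppm, while degradation products appear around 5 to 15 ppm. A clean spectrum points to the reaction conditions, but below about 90% purity we would use a fresh bottle.

Finally, guanosine derivatives often dissolve poorly. If your mixture is cloudy or gelatinous, try adding dry pyridine or a little dry DMF until it clears. If yours is an isolated, detritylated triethylammonium salt, repeating the dichloroacetic acid treatment and pyridine quench may also help it dissolve. Test a small portion, drying it down from acetonitrile without washing.

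For your next run, try 1.5 equivalents of amidite at about 0.1 M, with two equivalents of pyridinium trifluoroacetate per amidite. Check an aliquot after 15 minutes and, if guanosine remains, add another 0.5 equivalents before oxidising. Should it still stall with everything dissolved, switch to fresh 5-(ethylthio)tetrazole as the activator and send us the lot number and spectrum.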